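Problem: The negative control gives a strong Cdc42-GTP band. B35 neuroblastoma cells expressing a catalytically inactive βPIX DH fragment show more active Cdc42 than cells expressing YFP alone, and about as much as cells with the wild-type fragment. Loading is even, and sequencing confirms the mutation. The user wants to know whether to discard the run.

The inactive fragment can still bind non-muscle myosin II, which suppresses Dbl-family GEFs through their DH domains. It may be freeing endogenous GEFs from their inhibitor, in which case recloning will change nothing.

Keep the run, and scale each active-to-total Cdc42 ratio to YFP alone. Next, isolate cellular βPIX with an antibody that misses the fragment, and quantify accompanying myosin IIB per unit of βPIX. A decrease fits displacement, although active Cdc42 can also cause it. Not every laboratory sees this behavior, so confirm it in fresh transfections.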